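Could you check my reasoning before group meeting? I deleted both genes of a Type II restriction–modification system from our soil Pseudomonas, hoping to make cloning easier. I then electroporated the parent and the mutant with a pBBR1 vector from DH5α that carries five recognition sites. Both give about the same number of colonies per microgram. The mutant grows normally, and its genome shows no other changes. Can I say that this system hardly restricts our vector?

Inactivate just the endonuclease before you say that. Removing the methyltransferase can derepress a nuclease that attacks methylated DNA, including your DH5α preparation, so one strong barrier may have replaced another. Neither growth nor sequencing would reveal this.

Using the same vector, divide transformants per microgram in the endonuclease-only mutant by those in the parent. Only a ratio tightly around one supports your claim.

Also give your existing mutant plasmid prepared from itself and from the parent. Suspect a second barrier if it strongly prefers its own, and if restoring the methyltransferase improves transformation only with methylated plasmid.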